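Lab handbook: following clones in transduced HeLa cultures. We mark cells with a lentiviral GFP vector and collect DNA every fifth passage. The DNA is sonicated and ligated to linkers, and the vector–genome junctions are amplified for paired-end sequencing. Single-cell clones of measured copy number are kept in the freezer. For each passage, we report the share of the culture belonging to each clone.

1. Align with BWA-MEM without a whole-read identity cutoff. A clone's reads share one flank, so local reference mismatches can erase even a dominant clone at BLAT's 95%.
2. Require high mapping quality, three exact genomic bases after the vector, and 60 aligned bases. These test placement and junction integrity.
3. Use linkers carrying unique molecular identifiers (UMIs), and divide each site's distinct UMIs by the all-site total. Large clones exhaust shear lengths, so length counts run low even after correction. Raw reads can come closer.
4. Test filters on the frozen clones, because dropout is silent. Expect k major sites near 1/k each from k copies.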